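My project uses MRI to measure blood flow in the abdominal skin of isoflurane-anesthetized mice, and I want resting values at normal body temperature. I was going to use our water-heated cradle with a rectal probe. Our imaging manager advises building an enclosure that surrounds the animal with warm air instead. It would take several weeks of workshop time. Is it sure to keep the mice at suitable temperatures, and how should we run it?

Yes, a properly run chamber keeps trunk skin near awake temperatures and removes a hot spot that conventional cradles produce. Without it, the very region you are imaging can lie against a floor at about 45 °C or more, while the back stays near 35 °C and the rectal reading looks fine. The chamber's effect on temperature is established, although what it will do to your blood flow values remains to be measured.

Suspend the mouse on a grid, and give the floor and shell a water bath each. Set the air to 36.0 °C. Using thin fiber-optic probes calibrated inside the magnet, hold rectal, back and belly readings at 36.3 ± 0.5 °C. The scalp will stay a little cool.

Before ordering the work, measure several belly contacts directly over your cradle's pipes in a few mice at stable rectal temperature. If all are within 2 °C of rectal, the cradle will do. For intermediate readings, retest with warmer surroundings and cooler water. If any reaches about 40 °C, have the chamber built.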